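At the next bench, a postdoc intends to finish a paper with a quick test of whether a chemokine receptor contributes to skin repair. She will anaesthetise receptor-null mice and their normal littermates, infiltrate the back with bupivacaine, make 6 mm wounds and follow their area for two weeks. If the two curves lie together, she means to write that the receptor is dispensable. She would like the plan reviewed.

Faced with overlapping curves, most people would first try photographing more often. Even daily measurement does not recover a difference that the local anaesthetic has hidden. In mice, bupivacaine at the wound site keeps wounds larger for about five days, although they finish closing on the usual day. It can also affect genotypes unequally, so treating both groups alike is no guarantee. Masking is known for a transglutaminase 2 knockout, and she should treat it as possible for her receptor.

The main revision is to inject sterile 0.9% saline instead, retaining general anaesthesia and agreeing uniform pain relief with the veterinarian. She should wound matched animals together, measure coded daily photographs and express each area as a fraction of day 0.

Labs get different results with this drug, so she should also randomise some wild types to bupivacaine or saline. An early lag is the expected result and would flag a masking risk, while matching curves would only make masking less likely. In either case, her claim should rest on the bupivacaine-free comparison, with area under the curve for days 0–5 reported separately from the full course.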